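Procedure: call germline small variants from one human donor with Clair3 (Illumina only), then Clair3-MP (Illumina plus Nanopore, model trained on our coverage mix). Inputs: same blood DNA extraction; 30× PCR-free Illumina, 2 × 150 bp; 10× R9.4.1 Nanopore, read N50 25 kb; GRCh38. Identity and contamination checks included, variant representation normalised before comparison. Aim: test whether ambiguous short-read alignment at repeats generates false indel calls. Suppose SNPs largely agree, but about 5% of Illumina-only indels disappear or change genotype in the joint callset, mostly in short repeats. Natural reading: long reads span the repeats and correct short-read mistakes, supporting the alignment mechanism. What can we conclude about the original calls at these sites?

If ambiguous alignment creates false indels and long reads correct them, calls should change mainly at repeats while SNPs stay largely stable. That matches the supposed result, but the same pattern might also arise if the original calls were right.

Sample differences are addressed by the shared extraction and identity checks, and normalisation addresses alternative spellings of the same indel. The remaining issue is which reads are more reliable at these sites.

A 150 bp read generally spans a short repeat with flanking sequence on both sides. Unless that flank is itself duplicated, a 25 kb read adds little placement information. PCR-free preparation also removes a major source of repeat slippage. By contrast, R9.4.1 reads often misjudge the length of homopolymers and short tandem repeats, even when perfectly placed. These errors are partly systematic, and 10× coverage supplies only about five reads per allele. Adding them could weaken a true indel call or change its genotype, mostly in short repeats, while sparing SNPs, although evidence for such harm varies between laboratories.

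Training on the same coverage mix should teach the model to discount such evidence, but does not guarantee that it does so correctly in the discordant 5%. The change of model could itself move borderline calls. Correction and newly introduced error therefore both predict the observation, and neither callset can referee the other.

The original calls are thus sensitive to the calling procedure, but have not been shown to be false, and the alignment mechanism remains unestablished. To decide, genotype a random sample of discordant sites with an independent method validated for those repeat lengths, then check whether any confirmed Illumina errors actually involve ambiguously aligned reads.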